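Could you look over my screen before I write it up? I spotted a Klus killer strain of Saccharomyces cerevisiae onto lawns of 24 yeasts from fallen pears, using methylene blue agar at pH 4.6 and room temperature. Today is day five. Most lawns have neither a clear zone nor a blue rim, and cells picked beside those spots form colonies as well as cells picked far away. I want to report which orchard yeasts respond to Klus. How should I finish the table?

Keep the plates, and leave the negatives unfilled for now. Clearing, blue staining and colony counts all measure inhibition or death, so they can miss the same response together. A lawn can remain fully viable yet later form a white, raised halo enriched in elongated cells. The essential additions are time, microscopy and a cured control.

1. Cure your producer by growing it on rich medium with about 5 µM cycloheximide. Confirm that it has lost both the satellite double-stranded RNA and its ability to kill a sensitive lawn.
2. Spot the original and cured strains on fresh lawns. Score clearing and staining around day five, then continue incubating.
3. Set the endpoint with a known halo-forming pair, such as a Klus producer on a responsive Kodamaea ohmeri strain. Otherwise, read every two days for two weeks, although that schedule is untested. Record white or raised rings each time, even if they resemble heavy growth.
4. Suspend lawn cells in buffered saline from the ring, or beside the producer if there is none. Also sample distant lawn and lawn beside the cured spot.
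5. Fix a definition of elongation before looking. In a counting chamber, divide the number of elongated cells by the number of normal cells.
6. Adjust each suspension to 1,000 cells/mL, plate 100 µL, and count colonies after three days. Divide the halo count by the distant count for relative viability, since halos can also accompany killing.
7. Compare about ten independent replicates, using Welch's t-test if variances differ.

Give inhibition, death and shape their own columns. Attribute a halo to Klus only if the cured spot lacks it, because nitrogen starvation, carbon source and temperature also affect elongation. Even then, you have shown satellite dependence, without showing that toxin alone suffices. The evidence comes from one target strain, so the frequency among your isolates is unpredictable.

Reserve "no response detected" for isolates negative in every column after extended incubation with working controls. Today's entry is "no killing detected; morphology not assessed."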